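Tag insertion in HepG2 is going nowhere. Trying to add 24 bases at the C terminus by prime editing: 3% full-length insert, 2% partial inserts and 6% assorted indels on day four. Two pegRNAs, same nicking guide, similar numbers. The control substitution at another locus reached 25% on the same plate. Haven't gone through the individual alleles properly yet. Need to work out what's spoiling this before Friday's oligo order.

My best bet is that the insertion is written inefficiently and the shared nicking guide turns stalled intermediates into indels. The 25% control makes delivery an unlikely culprit.

Before Friday, sort the existing reads in CRISPResso2. Deletions between the nicks or at the second nick implicate that guide, so order a PE3b guide spanning the insert junction and include a no-nick condition. If no NGG PAM fits, try NAG, which SpCas9 recognises weakly but sometimes well enough for this nick. Keep that guide only if it increases full-length insertion. Tags truncated at varying points suggest pegRNA degradation or incomplete reverse transcription, so order epegRNAs with about 20 to 30 bases of homology beyond the insert. One recurring breakpoint suggests a hairpin or microhomology, so recode the tag.

If the reads are ambiguous, order both the epegRNAs and the PE3b guide. Should those fail, use twinPE if the PAMs allow, or Cas9 with an oligo donor and cloning.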